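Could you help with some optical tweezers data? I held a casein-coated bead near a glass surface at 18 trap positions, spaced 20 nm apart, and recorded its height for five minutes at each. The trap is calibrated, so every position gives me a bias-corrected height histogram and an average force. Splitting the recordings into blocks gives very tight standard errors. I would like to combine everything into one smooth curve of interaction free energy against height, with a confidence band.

Use a Gaussian process, and let it estimate the noise despite those tight errors. Residuals also include whatever the kernel cannot describe, and with noise pinned to your block estimates, the length scale may shrink until the curve chases them.

Add an unknown σf² to the covariance diagonal for every histogram free energy, and an unknown σd² for every force. Integrate out each trap position's offset. Then sample both noises, the amplitude and the length scale together, combining broad log-scale priors with the leave-one-out log score. Expect noise above your block estimates.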